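A few micrometres of focus decide whether a laser weld in a fly embryo lasts. Aimed where tissue meets its surrounding membrane, the beam pins them together. Aimed slightly deeper, it makes an anchor that later pulls free, probably because the bond is weaker. Development may then seem independent of a movement that has actually resumed.

The wider difficulty is that something can stay in place merely because nothing has yet pushed or pulled it.

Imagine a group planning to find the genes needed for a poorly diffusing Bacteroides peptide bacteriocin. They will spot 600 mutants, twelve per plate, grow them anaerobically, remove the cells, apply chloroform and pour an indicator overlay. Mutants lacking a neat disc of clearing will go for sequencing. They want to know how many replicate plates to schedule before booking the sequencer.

The schedule assumes that a deposit undisturbed during growth will also withstand a current. Weak attachments tend to fail when the load arrives. For the embryo that load is tissue movement, and for peptide lying on agar it is the advancing overlay. An inactive mutant could receive a neighbour's peptide and be missed, while an active one with untidy clearing could be sequenced needlessly. Identically arranged replicates might repeat the mistake.

These peptides can produce streaks and separate islands of real inhibition far from the producer, apparently because pouring carries them along. Position alone therefore cannot establish ownership, and unlike the microscopist, this group has no known adjustment that secures the attachment.

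They should budget for a second round. In the first, they should mark footprints, note the pouring direction and flag any mutant crossed by a streak or patch as unresolved. In the second, apparent negatives and unresolved mutants each get a separate plate, alongside parent-strain and producer-free controls. Sequencing should wait until loss of inhibition recurs there.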